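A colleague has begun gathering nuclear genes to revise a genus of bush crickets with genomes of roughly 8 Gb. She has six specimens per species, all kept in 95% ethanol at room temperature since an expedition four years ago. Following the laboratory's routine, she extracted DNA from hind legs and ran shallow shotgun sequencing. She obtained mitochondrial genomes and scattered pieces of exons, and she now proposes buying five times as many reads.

Spend the next payment on an RNA pilot from the spare crickets. More genomic reads would still be largely noncoding, with genes split among contigs. Years in strong ethanol need not destroy transcripts, and in spiders thousands of shared genes can remain recoverable. Retain vouchers, blot a few whole animals, and pulverize each over liquid nitrogen. Use TRIzol with glycogen carrier, scaling up from 900 µl and 8 µl respectively. Amplify cDNA from the best extracts, sequence it and assemble it. Success in crickets is plausible but unconfirmed, so let complete and fragmented BUSCO counts decide whether to expand.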